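Dear student,

Why do disease genes seem to occupy such special places in protein interaction maps? Part of the answer is that they cluster in certain biological processes, whose members are unusually connected whether or not they cause illness. A comparison with random genes credits all of that to disease.

And why might a stubborn person score as curious? In a game with two buttons, pressing the less valuable one counts as exploring. Reverse the payouts, and anyone clinging to the former winner collects exploration points. In both cases, a passenger trait lifts the number and takes another property's name.

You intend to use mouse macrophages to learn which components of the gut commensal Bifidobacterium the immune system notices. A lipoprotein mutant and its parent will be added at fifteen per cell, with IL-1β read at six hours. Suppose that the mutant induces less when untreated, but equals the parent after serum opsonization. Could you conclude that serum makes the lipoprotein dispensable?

Your groups might also differ in a passenger trait that raises their score. Here it would be intracellular load. If serum favours ingestion of the mutant, numbers could compensate for weakness while the lipoprotein remained as important as ever. Yet the pattern wouldn't prove that either, since release sometimes ignores uptake, and opsonization itself can suppress it.

You could report only similar release at equal opsonized input, which need not be equal intracellular dose. To go further, plate internal bacteria in all four conditions, after 30 minutes of uptake and an hour of antibiotic. Measure IL-1β in each with and without cytochalasin D, confirming that it stops entry of both strains. Suspect masking if more mutant gets in and the block lowers release.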